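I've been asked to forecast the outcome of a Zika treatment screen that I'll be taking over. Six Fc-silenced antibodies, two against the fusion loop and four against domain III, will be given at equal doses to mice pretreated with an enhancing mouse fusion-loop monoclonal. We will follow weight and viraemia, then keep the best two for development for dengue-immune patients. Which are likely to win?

A single antibody is representing a whole human response here, and it shares a binding site with only some of the contenders. Wherever displacement contributes to success, that arrangement gives a head start to those aimed at the chosen site.

Our fusion-loop pair can compete directly with the enhancer, while the other four may have to rely on neutralization, unless they bind close enough to obstruct it, as A-strand antibodies appear to in dengue. I suspect the pair will do better than their titres suggest, and that we could lose a useful domain III antibody. I can't name winners, since strong neutralization might suffice in Zika.

In dengue, the enhancer's source can determine what looks therapeutic. A fusion-loop monoclonal can reject useful candidates, and some that fail against mouse serum protect against human serum. Competition probably contributes, but the evidence is narrow.

I'll propose adding two separate dengue-convalescent human sera, each with its own dose pilot. Beforehand, I'll measure how far all six suppress each serum's peak enhancement on K562 cells, the better predictor across epitopes in dengue than neutralization or avidity. If my suspicion holds, the order should shift between monoclonal and sera. All six stay until the human-serum animal results are in.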